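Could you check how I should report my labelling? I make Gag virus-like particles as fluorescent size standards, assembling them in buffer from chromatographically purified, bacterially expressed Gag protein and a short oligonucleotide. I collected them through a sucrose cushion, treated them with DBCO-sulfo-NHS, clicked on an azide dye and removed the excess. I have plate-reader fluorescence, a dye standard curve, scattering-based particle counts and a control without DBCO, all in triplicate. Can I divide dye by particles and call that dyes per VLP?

Yes, that calculation suits your preparation. It becomes misleading when enveloped VLPs are harvested from cell culture medium, because extracellular vesicles purify alongside them and can take nearly all of an amine-directed label. Your particles were assembled from purified protein, so there is no co-secreted vesicle population to account for. Go ahead as usual.

1. Convert the sample and control readings to molar dye concentrations, staying within the linear range of your standards and correcting for dilution.
2. Multiply each concentration by Avogadro's number and divide by that tube's particle count per litre.
3. Subtract the dyes per particle in the control without DBCO. This corrects for dye that was adsorbed or carried through the cleanup.
4. Report the mean and standard deviation of the three replicates as dyes per VLP.

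Use counts taken after the final cleanup, since particles are lost during handling, and look at the size distribution to confirm that they have not aggregated. Describe the result as a fluorescence-based average, because attachment can change a dye's brightness.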